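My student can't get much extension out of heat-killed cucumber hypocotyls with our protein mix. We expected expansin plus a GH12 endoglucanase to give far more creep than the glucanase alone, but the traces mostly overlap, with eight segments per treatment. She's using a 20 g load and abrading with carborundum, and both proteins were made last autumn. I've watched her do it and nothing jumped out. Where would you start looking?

I'd start by testing the expansin alone, since it may have lost activity since autumn. Run it beside buffer and a crude wall protein extract from fresh cucumber hypocotyls, in 50 mM sodium acetate, pH 4.5. Record 20 to 30 minutes of baseline, add protein, and compare each segment's rate before and after. Include some unheated, frozen and thawed segments, which should extend faster when switched from pH 6.8 to 4.5.

If the extract works but your expansin doesn't, spin the stock, remeasure soluble protein and try a higher dose or fresh batch. Bacterial expansins are weak on cucumber even when healthy, so for those try 100 to 200 µg/ml on alkali-treated wheat coleoptiles.

If only the unheated segments respond, suspect poor penetration or overheating. Check abrasion with toluidine blue, which stains where the cuticle is breached, and limit boiling to 15 seconds. If nothing responds, check the rig and use the top centimetre of young, etiolated hypocotyls. Your 20 g load is standard.

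If the expansin works alone, the overlap may be real, as both proteins may loosen the same junctions. Titrate the GH12 to a barely detectable response, allowing an hour or more for its lag, then add expansin. Check which GH12 you have, too: those cutting both cellulose and xyloglucan cause creep, whereas xyloglucan-specific ones do little.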